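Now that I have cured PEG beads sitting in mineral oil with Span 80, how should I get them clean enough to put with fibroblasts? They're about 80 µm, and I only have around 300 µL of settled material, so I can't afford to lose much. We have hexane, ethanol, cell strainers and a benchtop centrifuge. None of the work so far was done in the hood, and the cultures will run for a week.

I'd remove the oil with hexane, disinfect in 70% ethanol, and finish with sterile washes in the hood. Plain PEG beads tolerate this well. Keep them in one polypropylene tube as far as possible, since transfers cause most of the losses, and try 20 µL first.

Spin in a 15 mL tube at about 500 g for three minutes and remove the oil. In a fume hood, wash three times with 3 to 5 mL of hexane, flicking to resuspend and letting the beads settle each time. Follow with two 5 mL washes of absolute or 95% ethanol, which clears the hexane and remaining Span 80. The beads may shrink, whiten or clump, but should recover in buffer provided you don't let them dry.

Soak them in 10 mL of 70% ethanol for an hour with gentle rotation. In the culture hood, move them to a sterile tube, then wash four or five times with 10 mL of sterile PBS, allowing ten minutes per wash and spinning at 500 to 1,000 g for five minutes. Sterile 0.1% Pluronic F-127 or BSA on the tips and in the later washes reduces sticking. The pellet becomes almost invisible, so leave some liquid above it and save the supernatants until you've checked them. Finish with an overnight soak in medium to draw out residual ethanol, monomer and initiator.

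Under the microscope, clean beads disperse freely without bright oil droplets. If oil remains, go back through ethanol to hexane. I'd skip the strainers unless the beads won't pellet, in which case use a prewetted 40 µm one and backflush it. If your beads contain protein that solvents would damage, use five or more washes with 0.1% Tween 20 followed by sterile PBS instead, though that won't disinfect them.

Ethanol doesn't kill spores, so incubate a small aliquot in antibiotic-free medium for three days before committing your cells, and keep a beads-only well for the week. If anything grows, remake them from sterile-filtered solutions in the hood.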